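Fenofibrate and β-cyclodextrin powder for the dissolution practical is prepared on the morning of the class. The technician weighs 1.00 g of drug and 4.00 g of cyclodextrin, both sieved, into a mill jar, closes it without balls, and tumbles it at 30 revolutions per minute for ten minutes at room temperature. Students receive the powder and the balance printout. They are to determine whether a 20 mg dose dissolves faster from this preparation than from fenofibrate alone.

1. Read how the batch was made. A low-melting drug processed with cyclodextrin needs a content assay before dosing when it has undergone energetic ball impacts, which can cause degradation that thermal and spectral checks overlook. This jar holds only powder and turns slowly, so it acts as a blender and that concern does not apply.
2. Take the loading from the printout. Gentle mixing leaves fenofibrate chemically unchanged, so 1.00 g in a total of 5.00 g gives 20%.
3. Put 100 mg of blend into each of three vessels to supply 20 mg of drug. Replicates reveal the scatter from mixing and weighing.
4. Set up three more vessels with 20 mg of the same sieved fenofibrate. Keep the medium, temperature and stirring identical, since each affects the rate.
5. Filter samples as soon as they are drawn, because suspended crystals would continue dissolving and inflate the readings.
6. Plot both curves as percentages of 20 mg. The starting doses are equal, so a gap beyond the replicate scatter reflects a real difference in dissolution.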